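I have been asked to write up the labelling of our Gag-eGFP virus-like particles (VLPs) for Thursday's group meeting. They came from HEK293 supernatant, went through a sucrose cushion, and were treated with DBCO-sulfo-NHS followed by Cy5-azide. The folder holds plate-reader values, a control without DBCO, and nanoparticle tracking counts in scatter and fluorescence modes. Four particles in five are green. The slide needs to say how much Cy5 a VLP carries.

That non-green fifth is presumably extracellular vesicles. Despite budding from the same cells, they can take nearly all the dye, leaving only a few percent of VLPs detectably labelled. Could they explain my whole signal?

I'll label mock-transfection vesicles, matching culture history, vesicle concentration and chemistry, to get their dyes per particle, E. With M as my control-subtracted average, each VLP carries (M − 0.2E)/0.8, assuming mock vesicles are representative. If E approaches 5M, essentially nothing remains. Before making the slide, I'll also image both colours and count how many green particles show Cy5.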